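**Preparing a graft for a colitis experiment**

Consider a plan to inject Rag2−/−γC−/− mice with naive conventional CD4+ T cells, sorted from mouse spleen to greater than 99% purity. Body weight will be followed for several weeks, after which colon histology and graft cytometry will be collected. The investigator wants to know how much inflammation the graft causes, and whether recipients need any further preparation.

Rare cells in a sorted population can expand substantially in a host without lymphocytes. After mouse lung MAIT cell transfer, conventional T cells rise from less than 1% to nearly a tenth of the graft within a fortnight. In that setting, brief early treatment with anti-CD4 plus anti-CD8 renders them undetectable, while the established graft retains CD4+, CD8+ and double-negative MAIT cells.

Here, however, the intended graft consists of conventional CD4+ T cells. These are among the very cells that the course removes. The persistence of CD4+ MAIT cells gives no grounds for expecting them to survive it, and anti-CD4 would deplete the population under study.

The ordinary practice of withholding antibody against the graft's own coreceptor is therefore correct. Sort carefully, record post-sort purity, and keep ungrafted controls under the same conditions. At harvest, use the planned cytometry to describe the cells that actually grew, and interpret the histology alongside it. Proceed with the standard transfer, without the antibody course.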